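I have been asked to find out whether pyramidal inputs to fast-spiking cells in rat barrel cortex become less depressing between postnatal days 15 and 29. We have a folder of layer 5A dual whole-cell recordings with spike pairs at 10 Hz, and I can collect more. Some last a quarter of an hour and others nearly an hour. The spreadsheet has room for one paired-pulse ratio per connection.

One ratio per connection would mix age with time spent dialysing the pyramidal cell. Here that dialysis seems to increase release, even with no chelator added. I should expect the first EPSP to roughly double within half an hour while failures and the ratio fall. Longer recordings could therefore look more depressing at either age.

I need each pyramidal break-in time, including any time spent hunting for partners. I will calculate mean EPSP2 over mean EPSP1 for minutes 0–10 and 40–50 on that clock, wherever covered, and check whether the age difference holds in both windows. The early one is probably closer to the intact synapse. I will drop recordings whose access resistance moved by more than 15%.

Would spermine in the interneuron help? That assumes polyamine washout, a mechanism borrowed from other synapses, when even the layer 2/3 equivalent behaves differently and stays stable. The presynaptic evidence is slim too, so I will test it. I will keep one cell for at least 45 minutes and change its partner, in both directions. Whichever replacement restarts the climb identifies the likely source.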